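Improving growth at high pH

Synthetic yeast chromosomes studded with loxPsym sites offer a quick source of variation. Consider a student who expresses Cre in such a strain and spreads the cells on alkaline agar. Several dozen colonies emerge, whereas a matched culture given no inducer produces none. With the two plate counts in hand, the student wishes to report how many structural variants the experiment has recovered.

Plate counts cannot supply this number. Cells spared by Cre have a survival advantage within the induced culture, which the control never samples. Counting every colony may therefore overstate the yield two- to fourfold, though that range is poorly established. Include a marker that Cre heritably switches on, and select for it on the alkaline plates. Then examine random colonies by PCR spanning loxPsym sites, and sequence several that appear unchanged. If a fraction p is positive by PCR, and a fraction q of sequenced negatives is rearranged, report p + (1 − p)q with its uncertainty.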